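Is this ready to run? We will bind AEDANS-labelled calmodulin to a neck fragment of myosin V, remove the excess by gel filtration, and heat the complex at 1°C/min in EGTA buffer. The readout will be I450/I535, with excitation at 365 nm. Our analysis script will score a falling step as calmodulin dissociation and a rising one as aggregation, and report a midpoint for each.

Many people would ask about the dye dimming as it warms, but your ratio cancels any uniform loss of brightness.

The weak point is that the script assumes the signal of a state you haven't measured. Once a labelled protein lets go of its partner, the probe reports on that protein's own nooks and surfaces. These can be less polar than its position in the complex, so dissociation has no fixed spectral sign.

Calmodulin's relative, the myosin essential light chain, can shift AEDANS from about 491 nm to 486 nm on going free, and its blue thermal step is most likely release. I can't say that your calmodulin does likewise. If it does, the ratio will rise on dissociation, and your script will file the event under aggregation.

Before running, replace the scoring rule with a measured reference. Take spectra of free labelled calmodulin and of the complex in the same EGTA buffer, and let their difference define the direction of release. Put the free protein through the full heating programme too, since its own unfolding could produce a step. Score a transition as probable dissociation only if it requires the complex and moves towards the free protein's ratio at that temperature.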